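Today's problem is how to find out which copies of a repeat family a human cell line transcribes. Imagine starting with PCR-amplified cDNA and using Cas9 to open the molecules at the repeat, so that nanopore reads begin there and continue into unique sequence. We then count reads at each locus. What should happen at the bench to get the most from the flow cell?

Two additions to the usual preparation raise early yield about fortyfold. The first goes ahead of dephosphorylation and cutting: cap the 3′ ends with ddGTP, using terminal transferase. In these libraries, phosphatase alone leaves over half the pores filled with adapter, and capping brings that close to zero. The second follows cutting: digest with protease, which is worth about fourfold, probably because it frees the ends from Cas9. Inactivate the protease, then tail and ligate. For this experiment, make your default order block, dephosphorylate, cut, digest, tail and ligate.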